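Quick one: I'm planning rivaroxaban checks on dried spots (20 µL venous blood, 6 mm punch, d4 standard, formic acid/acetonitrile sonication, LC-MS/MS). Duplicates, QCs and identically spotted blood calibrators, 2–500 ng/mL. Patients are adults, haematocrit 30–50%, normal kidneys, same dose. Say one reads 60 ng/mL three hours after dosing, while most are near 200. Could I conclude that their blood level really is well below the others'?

The obvious reading is that this patient has about a third of the usual concentration. Three hours is around the expected peak, and both 60 and 200 ng/mL sit comfortably within your calibration range.

What could undo that with dried spots is haematocrit. Blood with fewer red cells is less viscous and spreads further, so a fixed 6 mm punch holds less of it and reads low. Blood with more red cells gives more volume per punch, although it may extract less completely. Your d4 standard won't correct either effect if it is added at extraction, because it was never in the spot.

The question is how large that bias can be. Across 30–50%, against calibrators made from mid-range blood, I would expect roughly 10–20% in either direction. To turn a true 200 into 60, you would need to lose 70% of the drug. Even if this patient read 20% low and everyone else read 20% high, the corrected values would be about 75 and 167 ng/mL, still more than twofold apart. Haematocrit could matter if you were trying to distinguish 170 from 200, but it cannot reasonably create your gap.

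So yes, with agreeing duplicates, passing QCs and the others sampled at a similar time after dosing, that patient's blood level really was well below theirs.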